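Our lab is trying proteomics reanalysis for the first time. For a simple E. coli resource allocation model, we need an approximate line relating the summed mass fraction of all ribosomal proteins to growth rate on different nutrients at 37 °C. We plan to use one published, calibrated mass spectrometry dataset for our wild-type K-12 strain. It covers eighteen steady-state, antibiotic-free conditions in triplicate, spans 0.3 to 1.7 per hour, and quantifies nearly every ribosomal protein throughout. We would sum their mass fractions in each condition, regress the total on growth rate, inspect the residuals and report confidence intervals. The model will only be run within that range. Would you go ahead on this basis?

The fitted line will be useful if differences in summed ribosomal mass fraction reflect growth rate, so the question is what else changes between these nutrient conditions and whether it can distort that sum.

Faster-growing cells are larger and contain more protein. This would complicate copies per cell, but it cancels in a fraction of total protein mass. Temperature, strain background and translation inhibitors can each change the ribosome content needed for a given growth rate. Here the work concerns one temperature, the strain matches, and the cultures are antibiotic-free. Steady-state growth also excludes the lag between ribosome content and growth that follows a nutrient shift.

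Measurement could produce a false trend if ribosomal proteins dropped below detection in poor media, making the sum artificially small at slow growth. Nearly all are quantified throughout, which removes that concern. Small, basic proteins yield few usable peptides and can be individually misestimated, but calibration and summing over roughly fifty proteins limit the damage, and a few missing small ones carry little mass. Some common scale error may remain outside the confidence intervals, though probably too little to matter for an approximate model. Using a single dataset avoids offsets between laboratories.

Nutrient identity could matter independently of growth rate, since different media impose different enzyme costs. It is established E. coli physiology, however, that ribosomal fraction lies close to one line across nutrient-limited growth at moderate and fast rates. The clearest departure occurs at very slow growth, largely below the 0.3 per hour lower limit, and the model will not be run there. Eighteen conditions across a more than fivefold range should define the slope well, while the planned residual inspection would expose meaningful curvature or an unusual medium. One total per condition also avoids treating triplicates as independent nutrients.

None of these differences is likely to change the relationship at the accuracy required. Confidence in a usable, rising line is high, and the analysis should go ahead as planned.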